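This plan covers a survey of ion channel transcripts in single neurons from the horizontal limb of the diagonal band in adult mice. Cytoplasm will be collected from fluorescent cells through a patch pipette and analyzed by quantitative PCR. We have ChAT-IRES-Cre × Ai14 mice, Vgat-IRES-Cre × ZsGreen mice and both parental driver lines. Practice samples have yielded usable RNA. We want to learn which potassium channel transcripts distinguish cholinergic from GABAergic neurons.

**Group definitions.** GABAergic samples will come from virally labeled Vgat-IRES-Cre adults. The ZsGreen cross retains label from Cre activity at any age and can mark a majority of local cholinergic neurons, which would blur the differences we seek. Adult injection leaves all but a few percent of those neurons unlabeled. Cholinergic samples may come from the Ai14 cross, because ChAT crosses in the basal forebrain generally approach complete specificity and perform about as well as virus.

**Labeling.** After a pilot confirms the atlas coordinates, mice aged about eight weeks will receive a unilateral injection of about 30 nl of AAV10-hSyn-DIO-mCherry, starting at a few times 10^12 genome copies per ml. The cohort will include Cre-negative littermates and several histology animals. Expression will proceed for four weeks. Incomplete coverage is acceptable because we sample cells individually.

**Acceptance criteria.** Specificity is not consistent across laboratories or animals, so collection depends on the following checks.

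1. In ChAT-immunostained sections of the target nucleus, double-labeled cells divided by reporter-positive cells must be at least 0.95 for the cholinergic group. The same threshold will apply if we move that group to virus.
2. Every mouse from the cross will be inspected, and those with obvious ectopic expression will be excluded.
3. Viral labeling in the GABAergic group must agree with Vgat in situ hybridization.
4. Cre-negative animals must show essentially no fluorescence. Otherwise, we will lower the titer or replace the batch.

**Collection.** We will prepare 250 µm coronal slices in cold NMDG solution and select cells clear of the injection track. Pipettes will contain biocytin so that cells recovered after harvesting can be identified histologically. Any chemogenetic follow-up will use virally labeled controls to sample a matching population.

**Comparison.** Transcript levels will be compared between the validated groups with mouse as a random effect. We will report each group's labeling route, measured specificity and exclusions.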